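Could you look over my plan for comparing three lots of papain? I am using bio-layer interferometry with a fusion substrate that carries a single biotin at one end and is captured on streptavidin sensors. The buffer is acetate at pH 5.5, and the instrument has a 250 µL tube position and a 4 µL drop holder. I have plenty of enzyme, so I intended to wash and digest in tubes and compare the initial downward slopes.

The usual approach is to wash and digest in tubes, and its flaw is that any substrate leaving the sensor intact gets counted as cleavage. That matters for His-tagged protein on Ni-NTA near pH 5.5, where acid weakens the attachment and the final wash and digestion should move into 4 µL drops. Your substrate is held by biotin and streptavidin, which stay tightly bound at this pH, so go ahead in tubes.

Record a baseline in reaction buffer, load each sensor to the same level, and wash until the trace is steady. Move into papain diluted in that buffer and fit the early linear decline. Calculate the rate as −Δsignal/Δtime in nm/s and subtract a buffer-only blank run the same way.

Compare the lots at one concentration, within the range where rate is proportional to enzyme. Because papain cuts many proteins, also expose a sensor without substrate to it, to check that the streptavidin layer contributes no signal loss. Expect some signal to remain after digestion, since the biotinylated fragment stays attached.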